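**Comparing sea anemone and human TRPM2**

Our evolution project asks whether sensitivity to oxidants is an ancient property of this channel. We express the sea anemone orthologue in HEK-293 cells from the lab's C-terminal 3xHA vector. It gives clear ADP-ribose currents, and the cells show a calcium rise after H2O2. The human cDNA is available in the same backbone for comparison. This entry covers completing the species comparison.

Taken at face value, these traces would credit the anemone channel with a peroxide response that its wild type lacks. Triple HA creates that response, possibly by disturbing NUDT9H, which appears to degrade ADP-ribose in this species. Human TRPM2 needs that domain for gating, and the same tag nearly abolishes its peroxide response and strongly reduces its currents.

1. **Insert a stop immediately after the first HA in both plasmids.** This largely rescues the human channel and reduces the anemone artifact.
2. **Sequence both ends of each insert.** The spare repeats must remain untranslated.
3. **Include untagged versions and mock cells.** One copy is not proven neutral, so base evolutionary claims on the untagged channels.
4. **Test both H2O2 and ADP-ribose.** Normal currents can conceal a gained peroxide response.
5. **Match pipette calcium and divide peak current by capacitance.** Calcium and cell size otherwise confound the comparison.
6. **Use biotinylation only to assess delivery.** Even the impaired human fusion reaches the surface, so a band cannot establish normal gating.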